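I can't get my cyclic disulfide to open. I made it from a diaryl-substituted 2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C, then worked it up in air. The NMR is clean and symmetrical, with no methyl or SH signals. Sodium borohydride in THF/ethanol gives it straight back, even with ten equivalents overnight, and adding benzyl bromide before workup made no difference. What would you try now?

I'd stop reducing it, because you have most likely made the dibenzothiophene. With hot thiolate in DMF, this skeleton can lose one sulfur and close, probably driven by forming the aromatic ring. That product is symmetrical, has no methyl or SH signals and ignores borohydride, whereas a real disulfide should have opened and been benzylated.

1. Check your NMR for the protons ortho to the biaryl bond. Ring closure moves them well downfield, typically beyond 8 ppm in CDCl3.
2. Get an APCI mass spectrum. The dibenzothiophene is 31.972 lighter than the disulfide. The disulfide can lose sulfur in the source, especially under EI, so confirm by sulfur analysis or a crystal structure if there is doubt.
3. If it has one sulfur, try a small, cooler or shorter demethylation and follow it by mass, as it may still cyclise. If it does, change the route. If you can make the corresponding 2,2′-dibromide, treat it with about 2.2 equivalents of n-butyllithium in THF at −78 °C, add sulfur, then reduce the crude. Otherwise, rebuild the biaryl with 2-(trimethylsilyl)ethyl thioethers, which come off with excess TBAF in THF near room temperature.
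4. If both sulfurs really are there, use 2 to 4 equivalents of lithium aluminium hydride in dry THF under nitrogen. Quench cautiously at 0 °C and acidify with degassed acid, as the dithiolate closes again readily in air.

Hold back your remaining methyl thioether until you have the mass. Be wary of switching to a Newman-Kwart route too, as its high temperatures can also give dibenzothiophenes.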